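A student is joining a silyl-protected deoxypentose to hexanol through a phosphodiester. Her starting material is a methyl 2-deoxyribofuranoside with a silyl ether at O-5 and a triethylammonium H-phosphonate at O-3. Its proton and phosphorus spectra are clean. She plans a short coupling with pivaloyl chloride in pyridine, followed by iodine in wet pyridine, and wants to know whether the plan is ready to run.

**1. When does pyridine cause trouble in this sequence?**

Trouble arises when the H-phosphonate occupies the anomeric position of a reactive sugar. Activation turns the phosphorus group into a good leaving group, and pyridine can take its place, giving an N-glycosyl pyridinium salt. Such substrates call for hindered 2,6-lutidine in both coupling and oxidation, at the cost of a coupling that lasts about a day.

**2. Does her compound meet that description?**

It does not, because her phosphorus is attached through O-3. The ring oxygen cannot assist departure from that position as it does from C-1. Her anomeric centre is a methyl glycoside, which is stable under these conditions. Being a silylated deoxypentose is not enough to create the risk.

**3. What should she do?**

She should go ahead in pyridine. She dries the salt, dissolves it with hexanol in dry pyridine, adds pivaloyl chloride and checks for completion after some minutes. She then oxidises with iodine in wet pyridine, quenches with thiosulfate, purifies the diester and confirms it by NMR.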